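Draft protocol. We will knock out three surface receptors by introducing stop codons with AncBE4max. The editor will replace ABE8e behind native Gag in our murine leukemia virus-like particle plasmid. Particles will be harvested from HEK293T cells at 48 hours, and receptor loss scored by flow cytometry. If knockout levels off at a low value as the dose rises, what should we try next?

Comments. Raising the dose adds carriers without changing what each holds. If uptake saturates, lightly filled carriers give a plateau that resembles an enzyme's limit. Here the helper forms particles with or without cargo, while the editor is made only as fast as its Gag fusion. You could end up replacing a sound deaminase.

Gag's native coding sequence can limit editor supply even in a backbone that serves ABE8e well, so test packaging first.

1. Humanize the codons of the fusion's Gag, changing nothing else.
2. Make both versions in parallel, using 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid per 75 cm² flask.
3. Compare editor-to-p30 ratios by ELISA, and editing at matched doses.
4. If cargo stays flat, check fusion expression and titrate fusion against helper. If only cargo rises, examine guide loading, release, uracil repair and the deaminase.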